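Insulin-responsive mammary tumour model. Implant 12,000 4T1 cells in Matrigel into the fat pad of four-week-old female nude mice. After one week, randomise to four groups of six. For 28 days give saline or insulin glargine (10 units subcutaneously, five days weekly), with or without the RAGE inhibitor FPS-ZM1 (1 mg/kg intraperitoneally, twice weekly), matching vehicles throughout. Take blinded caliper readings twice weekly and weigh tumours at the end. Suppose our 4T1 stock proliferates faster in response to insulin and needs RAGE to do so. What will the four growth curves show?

Growth curves reflect tumour signalling only if the mice tolerate treatment. FPS-ZM1 at 1 mg/kg twice weekly is a modest regimen and is unlikely to cause much illness. The insulin is another matter. These mice will weigh roughly 15 to 20 g, so 10 units each is about 500 to 700 units/kg, against a typical human daily dose below 1 unit/kg. Mice tolerate more than people do, but this is still tens of times a substantial mouse dose, given in long-acting form to non-diabetic animals.

Expect severe, prolonged hypoglycaemia in both insulin groups, with seizures, deaths or humane endpoints likely from the first doses. Growth in any survivors would be confounded by metabolic stress and altered feeding.

Check whether 10 units/kg, about 0.2 units per mouse, was intended, and establish a tolerated dose with glucose and weight monitoring first. A tolerated dose could show faster growth that FPS-ZM1 blunts. As written, the two saline groups should grow steadily, while both insulin curves will probably end early or be uninterpretable.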